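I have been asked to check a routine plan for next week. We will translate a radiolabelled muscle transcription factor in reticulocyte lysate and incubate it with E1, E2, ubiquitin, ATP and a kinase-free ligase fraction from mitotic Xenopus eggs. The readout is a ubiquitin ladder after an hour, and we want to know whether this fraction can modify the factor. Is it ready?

My substrate comes out of an active mixture, and preparations can change more than intended, much as basic fluorine-labelling conditions can scramble an amino acid's handedness. Lysate does phosphorylate this factor. In whole mitotic extract, that helps it reach a hyperphosphorylated state that evades destruction.

But that escape relies on the extract's kinases finishing the job, and our fraction supplies none. Nor am I measuring a surviving residue. The ligase needs phosphorylated substrate, so the lysate's phosphates are useful here. Stripping them could sharply reduce the ladder, with no mitotic kinases to restore them.

I will approve the plan with untreated translation. I will use one lysate lot, add equal volumes throughout, and include the usual reaction without ligase, scoring any ladder against that background.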